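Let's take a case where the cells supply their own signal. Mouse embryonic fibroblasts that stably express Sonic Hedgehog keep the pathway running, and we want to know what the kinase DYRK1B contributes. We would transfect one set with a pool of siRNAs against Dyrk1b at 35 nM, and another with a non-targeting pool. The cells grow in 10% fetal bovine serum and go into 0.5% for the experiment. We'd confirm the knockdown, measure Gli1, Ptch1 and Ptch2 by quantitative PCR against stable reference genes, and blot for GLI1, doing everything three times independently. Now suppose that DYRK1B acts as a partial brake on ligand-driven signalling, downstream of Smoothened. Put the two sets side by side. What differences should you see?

The usual Hedgehog assay was built around dense, serum-starved mouse fibroblasts given ligand from outside. It relies on primary cilia, an intact pathway and room for the response to move. Your cells are the same kind of material, and 0.5% serum encourages ciliation. The main difference is that their ligand supply is continuous, so I would consider whether output is already at its ceiling. That would have to be a limit on transcription itself to hide your effect. Even saturating ligand leaves a brake downstream of Smoothened able to restrain output, so releasing it should still register.

Serum also deserves a thought, because DYRK1B is connected to growth-factor signalling through RAS, RAF and MEK, and to quiescence. To distort the comparison, knockdown would have to change mitogenic signalling or ciliation enough to rival the loss of the brake. With both sets in the same low serum, that drive is weak. An effect through cell-cycle exit is possible, but at similar confluence I would expect it to be minor. The earlier growth in 10% serum is shared and gives no particular reason to expect a reversal.

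You should therefore see less Dyrk1b in the knockdown set, with more Gli1, Ptch1 and Ptch2 mRNA and a stronger GLI1 band than in the non-targeting set. The controls will already show active signalling, so expect a moderate further increase, probably clearest for Gli1. Feedback from the extra Patched may trim that rise, but should not abolish it.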